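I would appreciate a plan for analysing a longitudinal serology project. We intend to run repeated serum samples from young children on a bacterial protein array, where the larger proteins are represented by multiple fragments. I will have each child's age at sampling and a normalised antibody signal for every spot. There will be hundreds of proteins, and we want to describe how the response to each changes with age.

Look at the fragments before you choose a protein score. Occasionally the brightest stays high at all ages while the others change, so the maximum shows nothing and even the mean can look almost flat. Pneumococcal ZmpB behaves this way in heavily colonised infants, though fragments of other pneumococcal antigens generally move together.

Start by plotting normalised log signal against age, with one panel per protein and one curve per fragment. This is the step that matters most. Checking for a change in the top-ranked fragment is no substitute, because one fragment can lead at every visit.

Next, put the panels in a useful order. Within each child, compute the Pearson correlation across visits for every pair of fragments from the same protein. Average those values for each protein. Inspect first the bright proteins whose fragments agree no better than those of proteins near background.

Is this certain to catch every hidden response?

No. The correlation screen is a guide without a validated cut-off, so a good value doesn't clear a protein. Nor is it established whether the ZmpB pattern extends to other organisms or serum dilutions. Read the fragment plot for any protein whose trend you intend to report.

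If a table demands one number, average the log signals of all the protein's fragments, using the same set at every age. Keep the dominant one, as it carries the strongest response. Expect dilution, however. When one of k fragments is flat and the rest rise by d, the mean rises by d(k−1)/k. When only one rises, it gains just d/k.

Finally, choose how to report each trend. Parallel fragments can take either score, and a sole responder should be reported individually. Where a flat dominant region sits above changing fragments, report the two separately.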